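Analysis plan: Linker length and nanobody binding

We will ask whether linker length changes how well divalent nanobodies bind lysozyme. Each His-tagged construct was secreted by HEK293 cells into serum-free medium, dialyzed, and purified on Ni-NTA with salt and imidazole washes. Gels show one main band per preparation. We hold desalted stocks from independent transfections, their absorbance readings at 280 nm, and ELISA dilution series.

The preparations will be analyzed as purified. We considered whether the gels might overstate their cleanliness, as can happen when nanobodies are secreted by Pichia after methanol induction. There, a yellow pigment remains on the protein despite routine washing, and removal takes 20 column volumes of 1% lauryldimethylamine N-oxide followed by a 30-volume buffer rinse before elution. Our constructs were made in mammalian cells, so that source of pigment is absent. We therefore plan no detergent treatment or repurification.

Protein purity will be estimated by gel densitometry. Molar concentration will be calculated as the blank-corrected absorbance at 280 nm divided by the product of path length and the construct's extinction coefficient.

For each dilution series, we will subtract the signal from antigen-free wells and fit a four-parameter logistic curve. Technical replicates will be averaged, with each transfection counting as one independent observation. We will compare log EC50 values between constructs and report fold differences with 95% confidence intervals. These will be interpreted as apparent binding potency, because divalent binding includes avidity.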